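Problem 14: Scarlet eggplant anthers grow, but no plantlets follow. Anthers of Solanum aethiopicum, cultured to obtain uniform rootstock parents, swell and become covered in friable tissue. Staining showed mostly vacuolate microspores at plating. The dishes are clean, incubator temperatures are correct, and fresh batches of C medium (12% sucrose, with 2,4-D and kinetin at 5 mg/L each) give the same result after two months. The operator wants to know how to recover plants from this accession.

Cause: This pattern can arise when living, correctly staged anthers meet an induction medium that drives their genotype towards unorganised callus. Remaking that medium or filling more dishes preserves the mismatch.

Remedy: Before discarding the accession, test fresh anthers on half-strength MS with vitamins (2.2 g/L), 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Omit 2,4-D. In common eggplant, this can replace callusing with direct embryo formation inside a month.

Run C alongside it, with three sets of 15 anthers on each. Precool buds at 4 °C for 24 hours, disinfect, and lay anthers hollow side down. Incubate in darkness at 35 °C for eight days, then at 25 °C under 16 hours of diffuse light. Once induced, transfer to R medium every 15 days.

Check: Tally embryos apart from callus, disregarding somatic growth from the filament. Confirm regenerants by flow cytometry and markers heterozygous in the donor. The evidence is narrow and comes from common eggplant, so expand only if your own comparison yields normal embryos.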